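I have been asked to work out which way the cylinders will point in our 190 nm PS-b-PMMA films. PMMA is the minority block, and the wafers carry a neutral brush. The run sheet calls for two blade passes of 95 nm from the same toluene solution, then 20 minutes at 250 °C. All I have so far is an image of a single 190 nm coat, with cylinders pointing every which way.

A blade-coated layer can survive a second pass largely intact, even with the same solvent. On heating, each layer apparently separates into domains before the boundary heals, and those domains slow further mixing. My image of the thick coat may therefore be a poor guide. I need to know how 95 nm orders and how two such layers join.

First I will measure thickness after each pass. I can start at 1–3 wt% in toluene, 15–35 mm/s and a gap near 50 µm, then adjust solvent, concentration and speed until the thicknesses roughly add. If much of the first coat dissolves, I expect layering to matter less.

Next comes the sample my prediction depends on, a lone annealed 95 nm coat. If its cylinders are vertical, I will predict that both layers order vertically, register and fuse. I still have to test that, since a buried boundary is neither a wafer nor a free surface. Nor would I carry the answer over to PS cylinders, which can lie down when layered.

Both my coats are the same polymer. If we later pair different ones, I will vary their order and expect stacked native structures first, then hybrids. Pre-annealing the bottom coat would make it a stronger template.

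I will then quench double coats and 190 nm single coats below the glass transition after about 5, 60, 300 and 1200 seconds. Differences that fade are transient, while those that remain point to kinetic trapping.

Finally, I will infiltrate the PMMA with metal oxide, remove the polymer and image cross-sections, because top views cannot show continuity. Finding no seam would not mean that the layering did nothing.

My report should say that separate early ordering is an inference and the orientation evidence is qualitative. A third coat, spin coating or solvent annealing would need fresh tests.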